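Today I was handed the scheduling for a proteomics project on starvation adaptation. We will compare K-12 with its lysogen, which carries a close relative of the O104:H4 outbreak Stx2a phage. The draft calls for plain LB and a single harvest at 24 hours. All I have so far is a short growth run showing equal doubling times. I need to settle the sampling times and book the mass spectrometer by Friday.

I need a complete 24-hour pilot curve before I book anything. Equal doubling times do not promise equal stationary cultures. This kind of lysogen can crash soon after growth ends, finishing at about a tenth to a third of the parent's OD, apparently through unprovoked prophage induction. The draft could have me comparing starved cells with survivors of lysis and calling the difference adaptation.

I will record peak time, peak OD, final OD and 1 − final/peak. I will also run phage and chromosomal qPCR on the exponential starter and final whole culture. Each ΔCt is phage minus chromosome, and the fold rise is 2^[ΔCt(starter) − ΔCt(final)]. If that is large and OD drops, I will put the main harvest before the peak and label later samples as affected by lysis. Colony PCR will tell me whether survivors keep the prophage.

Glucose minimal medium might suit the starvation question better, but it needs its own curve and copy ratio. The crash evidence is limited, and I cannot borrow timings from 933W lysogens, which may release no detectable phage uninduced.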